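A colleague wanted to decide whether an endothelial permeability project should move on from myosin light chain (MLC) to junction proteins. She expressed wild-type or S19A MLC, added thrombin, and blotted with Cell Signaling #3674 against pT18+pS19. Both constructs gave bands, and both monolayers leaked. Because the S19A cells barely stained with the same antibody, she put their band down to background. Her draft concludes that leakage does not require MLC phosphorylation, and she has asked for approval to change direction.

The change is premature, because the discarded band probably represents phosphorylated MLC. On blots, #3674 recognizes S19A carrying a phosphate at T18 alone. Wild type and S19A should therefore be positive, with T18A and T18A/S19A negative. Faint staining does not contradict this, since the antibody barely detects S19A by immunofluorescence. Specificity has to be established for each mutant and assay.

She should run all four constructs and a vector control, with and without thrombin, on Phos-tag gels, which separate proteins by phosphate number. Parallel blots should be probed with #3674, anti-pS19 and anti-total MLC. An S19A signal at the one-phosphate position, absent from the double mutant, identifies T18 phosphorylation. Its fraction is that band's total-MLC density divided by the summed density of all forms. This also checks a pattern whose evidence is limited to one endothelial cell type.

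She should then repeat the permeability assay with T18A/S19A. Either single mutant can still support barrier disruption, so the project's direction should rest on the double mutant.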